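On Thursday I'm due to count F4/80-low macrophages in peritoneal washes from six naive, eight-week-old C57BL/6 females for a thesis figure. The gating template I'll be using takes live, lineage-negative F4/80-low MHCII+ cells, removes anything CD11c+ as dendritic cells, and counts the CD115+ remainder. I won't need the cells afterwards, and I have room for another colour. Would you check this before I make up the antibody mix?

Your CD11c exclusion throws away real macrophages. Cells positive for both CD115 and CD11c comprise monocyte-derived macrophages together with probable dendritic cells, and adding CD64 would not sort one from the other. Spend the spare colour on RELMα. Stain surface markers first, then fix, permeabilize and stain intracellularly, with a fluorescence-minus-one tube to locate the cutoff. Bring the RELMα+ double-positive cells back into your count alongside the CD115+ CD11c− cells. Absence of RELMα only suggests a dendritic identity, so give the negative double-positives their own bar, marked "probable dendritic cells".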